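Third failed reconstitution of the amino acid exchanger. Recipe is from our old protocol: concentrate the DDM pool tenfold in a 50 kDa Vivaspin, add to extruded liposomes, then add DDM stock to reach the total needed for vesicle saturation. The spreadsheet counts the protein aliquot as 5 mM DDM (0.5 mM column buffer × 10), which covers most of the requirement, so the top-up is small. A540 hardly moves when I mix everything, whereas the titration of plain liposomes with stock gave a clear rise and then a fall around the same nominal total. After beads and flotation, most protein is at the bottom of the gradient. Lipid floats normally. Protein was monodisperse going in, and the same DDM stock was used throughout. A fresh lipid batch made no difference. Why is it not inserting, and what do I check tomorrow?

My best bet is that you have too little DDM to destabilise the liposomes, because the spreadsheet's 5 mM is an assumption. Dilute DDM can pass almost freely through the polyethersulfone (PES) membrane of a 50 kDa Vivaspin, despite its roughly 70 kDa micelles. Your aliquot probably holds nearer 0.5 mM free DDM plus protein-bound detergent, so the top-up falls short. Diluted into unsaturated liposomes, the protein loses its detergent, aggregates and stays at the bottom of the gradient.

Tomorrow, I would do the following:

1. Make a small protein-plus-liposome mix as usual, then add DDM stock in steps of about 0.25 mM, letting A540 settle each time, since DDM equilibrates slowly. Run plain liposomes alongside at the same lipid concentration and temperature. A rise followed by a fall confirms that you were short, and the offset between the peaks estimates by how much.
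2. If A540 only falls, you were already at or beyond saturation. Excess DDM, perhaps carried on the protein, can put you on the descending limb near the starting absorbance. In that case, reduce the top-up and use more beads.
3. Spin some concentrated protein at 100,000 g for 20 minutes and check the supernatant by SEC, unless your monodisperse trace was taken after concentration. Losses here mean you should concentrate less.

For the real reconstitution, titrate the liposomes with stock to just past the A540 maximum before adding protein. Start at about 4 mg/mL lipid and 100:1 lipid to protein by weight, and incubate together for 30 minutes. Add washed Bio-Beads in three or four portions of about 40 mg/mL, including one overnight at 4 °C. Success means protein floating with the lipid.

If it still sinks, try Triton X-100 for destabilisation, or fully solubilise the lipid before adding protein and removing detergent slowly. Keep some concentrate and flow-through for a sugar-based DDM assay so that you can correct the spreadsheet. Flow-through near 0.5 mM means the DDM is passing freely. Measure again if you change filters, since 30 kDa PES or 50 kDa cellulose can retain much of it, and abundant protein or fouling may increase retention.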